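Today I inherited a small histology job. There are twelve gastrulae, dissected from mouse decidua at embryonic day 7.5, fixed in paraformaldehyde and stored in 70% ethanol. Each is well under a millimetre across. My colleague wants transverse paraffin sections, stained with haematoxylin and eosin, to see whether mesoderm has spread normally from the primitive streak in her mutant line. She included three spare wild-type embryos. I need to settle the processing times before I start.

A paraffin section comes from a chain of replacements: alcohol displaces water, xylene displaces alcohol, and wax displaces xylene. Each exchange has to reach the centre, and how long that takes depends on both the thickness of the specimen and what it is made of.

The word "gastrulae" makes me pause, because early Xenopus embryos reportedly cut better after 12–16 hours in xylene. The suggested reason, which is untested, is that their dense yolk holds on to alcohol and so keeps wax out. Mine are mouse embryos, though. They are nourished by the mother and consist of a few thin cell layers around fluid-filled cavities. Even the developing yolk sac contains no mass of packed yolk. I have no reason to clear overnight, and the usual concern about making delicate tissue brittle applies. I will use an ordinary short schedule.

1. I will take the embryos from 70% through 95% ethanol and then two changes of absolute ethanol, allowing about 10–15 minutes in each.
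2. I will clear them in two changes of xylene, about 10 minutes each, and move on once they look translucent. Cloudiness would send me back to fresh absolute ethanol, since it usually indicates water.
3. I will infiltrate with three changes of paraffin at about 60°C, for roughly 20 minutes each.
4. I will embed each embryo with its long axis perpendicular to the cutting face, using warm tools and a dissecting microscope.
5. I will cut serial sections at about 6 μm, float them onto slides and dry them overnight.
6. I will dewax, rehydrate, stain with haematoxylin and eosin, dehydrate and mount.

The three spares go through first. If they ribbon smoothly and the germ layers remain continuous, the mutants and their controls can follow together on the same timings, with the whole run to blocks fitting into one day.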